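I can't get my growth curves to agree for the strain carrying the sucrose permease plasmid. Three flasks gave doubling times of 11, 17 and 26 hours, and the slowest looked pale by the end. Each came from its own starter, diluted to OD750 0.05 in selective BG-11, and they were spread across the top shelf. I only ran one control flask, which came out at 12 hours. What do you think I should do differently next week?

I'd standardize the light and starters first, since uneven shelf lighting and starter age are the likeliest causes.

- Use a light meter to find matching spots, around 50 µmol photons/m²/s, and rotate flasks daily. Keep volumes and closures identical.
- Grow all starters to mid-log, dilute and regrow once, then inoculate at OD750 0.05.
- Split each of three starters into two flasks, and run three controls among them.
- Fit doubling times over the same exponential OD range.

If paired flasks disagree, look at position or flask residue. If they agree but starters differ, sequence the plasmids and spot cultures on LB to check for contaminants, especially if you add sucrose. Include the fastest culture, since it may have inactivated a burdensome permease. Restart from verified stocks if either check fails.

If only permease cultures keep paling, strong selection might be raising plasmid copy number and permease to toxic levels. Try antibiotic dilutions down to a tenth or less over several transfers, checking that plasmid-free cells still die.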